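A microRNA counting panel is supposed to report each microRNA's share of a sample. One early panel, however, can overlook the most abundant microRNA in induced neurons, for no known reason. The remaining shares all swell, and the table looks plausible until an independent assay is run.

Hybrid genome assembly is supposed to list a bacterium's genes. At extreme GC content it can leave out entire clusters, perhaps because the short reads it starts from represent them badly. Both outputs look complete while particular sequences have been lost along the way.

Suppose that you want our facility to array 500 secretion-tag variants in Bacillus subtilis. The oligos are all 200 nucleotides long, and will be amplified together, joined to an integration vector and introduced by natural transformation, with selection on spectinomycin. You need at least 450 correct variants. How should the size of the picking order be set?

Joining, uptake and colony growth could filter your variants as the panel and assembler filter theirs. An order sized from the starting DNA would then deliver too few. Here, though, the losses would be physical, so measuring them must be followed by rebuilding.

Ordinary plasmid cloning can severely skew balanced, equal-length pools, for unknown reasons, making amplicon forecasts about 10 to 45 percentage points too optimistic. We suspect a similar risk in Bacillus, but cannot give its size. Have us harvest far more transformants than you would pick, and sequence their integrated tags with minimal amplification. Comparison with the amplicon at equal depth should reveal any skew. Size the order from the transformant frequencies, allowing for incorrect clones. If the curve stalls below 450, remake the scarce variants separately instead of buying more picks.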